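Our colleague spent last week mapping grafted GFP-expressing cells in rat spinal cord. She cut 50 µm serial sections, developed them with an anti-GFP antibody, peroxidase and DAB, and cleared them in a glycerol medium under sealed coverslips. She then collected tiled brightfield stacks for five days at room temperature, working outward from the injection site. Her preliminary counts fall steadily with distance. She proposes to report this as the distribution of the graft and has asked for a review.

The signal in these images is DAB, a stable, insoluble deposit seen by the light it absorbs. GFP served only as the antibody's target, and whether it can still fluoresce has no bearing on the counts.

A decline that follows scanning order would deserve suspicion if she had been recording GFP's own fluorescence in aqueous-cleared or expanded tissue. That emission weakens with illumination and with days at room temperature, so the last fields can appear to hold fewer cells. In that setting, 1% (w/w) EDTP (Quadrol) in the matching solution, gel and bath gives partial protection. Five days of ordinary brightfield work will not appreciably weaken DAB, however. She has no reason to use the additive, remount the sections or repeat the scan.

She should finish the analysis by the standard route.

1. Correct uneven illumination with a blank-field image, and confirm that lamp and camera settings were consistent.
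2. Inspect ungrafted tissue and sections processed without primary antibody, so that endogenous peroxidase or pigment near the injection is not scored as graft.
3. Define a positive cell by staining and shape, and hide section positions from the person counting.
4. Sample sections at a fixed interval from a random start. Use an unbiased counting frame through the measured section depth so that each cell has only one chance of being counted.
5. Estimate the total in each distance bin by dividing the count by the product of the section, area and thickness sampling fractions.
6. Plot these totals against distance for every rat, and summarize the uncertainty across animals.

Provided that the routine staining controls are clean and the final counts agree with her preliminary ones, her interpretation stands. GFP-expressing graft cells become less numerous farther from the injection, and she can report that from the images already collected.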